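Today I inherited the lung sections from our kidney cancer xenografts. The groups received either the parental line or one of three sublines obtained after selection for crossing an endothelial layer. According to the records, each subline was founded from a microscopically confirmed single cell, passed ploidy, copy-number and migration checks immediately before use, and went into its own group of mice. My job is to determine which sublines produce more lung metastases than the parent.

Before counting, I need to know whether a lesion can be credited to the cells named on the cage card. That would be doubtful if these were uncloned pools. Enrichment leaves parental-like cells behind, and they can supply nearly all the metastases even while the pool keeps its selected trait in culture. In that case I would need a distinguishing marker, measured in the inoculum and in each lesion.

Here, each subline began as one cell, was checked just before use and was injected separately. There were no residual parental cells in those syringes to take over, so the ordinary analysis is appropriate.

I will have the slides coded, score the same number of evenly spaced levels per lung, and calculate metastatic burden for each mouse. Then I will compare each subline with the parent, allowing for the three comparisons and considering primary tumor size and collection time. I can assign any difference to the subline concerned, although that alone will not prove that endothelial crossing caused it.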